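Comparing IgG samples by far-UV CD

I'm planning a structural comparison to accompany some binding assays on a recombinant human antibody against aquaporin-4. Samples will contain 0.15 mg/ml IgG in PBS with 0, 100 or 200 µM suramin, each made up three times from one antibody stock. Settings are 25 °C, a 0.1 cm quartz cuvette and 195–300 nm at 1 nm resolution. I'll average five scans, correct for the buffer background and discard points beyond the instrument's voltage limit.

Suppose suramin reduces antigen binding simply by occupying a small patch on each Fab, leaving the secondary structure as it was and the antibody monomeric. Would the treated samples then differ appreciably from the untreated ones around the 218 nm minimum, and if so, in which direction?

Picture one antibody molecule as you make up the sample. It is at about 1 µM in neutral saline and meets a 100- or 200-fold excess of suramin. A molecule settles on each Fab, and on your assumption the β-sheets stay as they were. During the wait, the transfer and the five scans, nothing dilutes the drug or appreciably warms the protein, so it should still be folded, monomeric and occupied when measured. It contributes roughly −4 to −5 millidegrees at 218 nm.

Could the suramin add a signal of its own? At least 98% of it is free, and because it is achiral, its mirror-image conformations cancel. A bound molecule can be held in a twist and acquire induced CD, but there is at most 2 µM of that against about 1.4 mM of peptide bonds. An induced Δε of 10–30 M⁻¹ cm⁻¹ would give roughly 0.1–0.2 millidegrees, only a few percent of the protein band.

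The antibody also sits in the shade of all that free drug. Taking a rough extinction coefficient of 50,000–100,000 M⁻¹ cm⁻¹ near 218 nm, suramin adds 0.5–1 absorbance units at 100 µM and 1–2 at 200 µM. It absorbs both polarisations equally, so this raises the noise without changing the CD until light becomes so scarce that stray light flattens the band. Your voltage cutoff should largely exclude that regime, although you will probably lose the shortest wavelengths, and 218 nm may be near the limit at 200 µM.

I would therefore expect no appreciable difference in either direction around 218 nm. The retained spectra should overlay within noise, with the treated ones noisier. Use PBS with the matching suramin concentration for each background, and run the 200 µM blank first to see how much voltage headroom you have.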